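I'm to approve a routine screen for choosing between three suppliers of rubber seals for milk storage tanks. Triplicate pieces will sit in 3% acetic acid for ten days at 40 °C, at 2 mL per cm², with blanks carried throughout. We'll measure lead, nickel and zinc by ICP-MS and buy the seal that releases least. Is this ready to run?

Stray metal from the labware is the obvious worry, but the blanks will reveal that.

I'm less comfortable that a single test condition is meant to show every candidate at its worst. How much a liquid extracts depends on both the substance and the material holding it, so changing the liquid can reshuffle a ranking. The winner may simply be whichever candidate resists that particular test.

Our one condition is acid, our candidates are three different formulations, and the seals are destined for milk. A rubber that holds on to its lead in acid could look cleanest and win the order, although it releases the most into the dairy simulant.

For elastomers, 3% acetic acid isn't reliably the worst case. Some release far more lead or nickel into 50% ethanol, with lead sometimes over a hundredfold higher. Ethanol may draw out metals bound in organic additives, though that is unproven. Acid has to stay, since it usually extracts more zinc and, from some rubbers, more lead.

I'll send the plan back with a second set of triplicates in 50% ethanol, at the same time, temperature and volume ratio, with their own blanks. For each supplier, I'll take each element's higher result, check it against the limit, and only then rank the seals.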